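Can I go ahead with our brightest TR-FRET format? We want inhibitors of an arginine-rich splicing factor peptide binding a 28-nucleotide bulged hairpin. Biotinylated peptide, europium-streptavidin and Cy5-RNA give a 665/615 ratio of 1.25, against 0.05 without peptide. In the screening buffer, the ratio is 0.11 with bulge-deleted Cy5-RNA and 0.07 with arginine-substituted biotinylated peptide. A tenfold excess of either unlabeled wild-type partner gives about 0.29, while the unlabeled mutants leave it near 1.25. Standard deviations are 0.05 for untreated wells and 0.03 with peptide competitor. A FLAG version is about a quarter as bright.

A hasty verdict against streptavidin would have you rebuild an assay that works. Keep your bright format.

The concern arises when a signal survives changes that should abolish binding. With Tat peptide and TAR RNA, streptavidin detection can give strong emission that persists without the binding bulge and resists a large competitor excess. Inhibitors then look inactive, and dimmer FLAG detection is the better choice.

Your signal, however, depends on the binding site. After background subtraction, the mutant RNA retains (0.11 − 0.05)/(1.25 − 0.05), or 5%, and the mutant peptide retains under 2%. Wild-type competitors remove 80%, while mutant competitors do nothing. Since you measured this in the screening buffer, you can proceed normally.

1. Cross-titrate peptide and RNA, and choose concentrations below saturation that give a comfortable window.
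2. Titrate europium-streptavidin separately with those concentrations fixed.
3. Incubate the partners with compounds for 30 minutes, add the detection reagent, and read 30 minutes later. Match the solvent concentration in all wells.
4. Calculate each well's ratio as emission at 665 nm divided by emission at 615 nm.
5. Put untreated and competitor-treated wells on every plate, and calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|. Your current values give 1 − 3(0.08)/0.96 = 0.75, comfortably above the usual threshold of 0.5.
6. Screen the library, inspecting both raw channels for compounds that quench or fluoresce.
7. Confirm hits by gel shift, then test them in a cellular splicing assay alongside an unrelated reporter and a viability measurement. Expect many primary hits to drop out.

Nothing in your data calls for switching to FLAG. With specificity established, you can take advantage of the extra brightness.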